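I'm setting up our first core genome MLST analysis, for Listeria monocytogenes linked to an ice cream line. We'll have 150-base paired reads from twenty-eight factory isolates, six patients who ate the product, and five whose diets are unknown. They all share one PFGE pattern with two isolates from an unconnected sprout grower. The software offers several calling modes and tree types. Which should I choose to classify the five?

Choose with the sprout isolates in mind, because they suggest that your group has close relatives outside it. Under those conditions, being similar and descending from the same source come apart. Some true members accumulate changes faster than others, leaving an outsider nearer to the middle of the group than they are.

If one of your five was infected elsewhere, that isolate could still be fewer core alleles from the factory isolates than some of those are from each other. A seven-allele cutoff, or UPGMA with its assumption of equal rates, could then attribute the illness to ice cream.

Choose neighbor joining, and classify by clade. Feed it summary calls, meaning assembly-based and assembly-free calls combined, with missing loci ignored pairwise. Assembly-based calls alone can also work. On limited evidence, assembly-free core calls alone can misplace an outsider even with neighbor joining, possibly because more loci go uncalled.

Root on an isolate of the same sequence type with another pattern, and verify that the sprout isolates fall outside the clade of factory isolates and exposed patients. Any of the five inside it are provisional cases. Confirm them with whole-genome MLST or SNPs, even at one or two alleles, and pursue their exposure histories.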